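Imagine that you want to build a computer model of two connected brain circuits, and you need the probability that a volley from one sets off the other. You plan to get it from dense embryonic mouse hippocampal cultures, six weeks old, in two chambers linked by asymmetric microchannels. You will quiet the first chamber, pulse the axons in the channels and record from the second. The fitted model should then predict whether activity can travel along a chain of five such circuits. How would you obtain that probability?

Most of us would reach for tetrodotoxin, or TTX, and that choice can wreck the estimate. With TTX upstream, expect to lose around nine tenths of the downstream responses, even with fluid flowing against the drug. The likely explanation is that it creeps into the channels and blocks the axons you are pulsing. Meanwhile, the second chamber fires spontaneously at its usual rate, so you trust the number. Your chain has four links. If we assume they act independently, a tenfold underestimate at each makes transmission along the chain look ten thousand times too rare.

So quiet the first chamber with the glutamate antagonists CPP and CNQX. Axons remain excitable, upstream responses go away, and downstream evoked spiking stays about where it was. The contrast is not perfectly fair, since the TTX figure concerns older cultures and counts network responses instead of spikes, but the antagonists are your best option.

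Begin by recording spontaneous and evoked activity without drugs. Give 200 biphasic pulses at ±800 mV and 260 µs per phase, one every 3 seconds. Next, do a sham medium exchange and record again, throwing away the first 20 minutes whenever you handle the chip. Then bring the upstream chamber to 50 µM CPP plus CNQX. Hold the downstream fluid about 2 mm higher, roughly 17 Pa, without assuming that this shields the channels. Repeat the pulses and count spikes from 10 to 300 ms in both chambers. Look upstream for intrinsic or directly evoked spikes, which these drugs spare.

Be careful with your model's delays, because large responses will peak some 20 ms sooner, whether through blockade, handling or time. Remember also that the responses include recurrent firing, so they describe a network rather than a single synapse.

Now take the fraction of pulses that evoke a network response under the antagonists, allow for chance bursts, and put that probability in your model.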